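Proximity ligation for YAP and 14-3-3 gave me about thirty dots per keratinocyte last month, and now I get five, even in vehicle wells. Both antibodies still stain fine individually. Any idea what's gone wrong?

My best bet is a change in the cells' state. YAP binds 14-3-3 when phosphorylated on Ser127, which in keratinocytes depends strongly on density and calcium. I'd consider these causes in order:

1. The cells are sparser or the medium has changed. Check your single-antibody images, since more nuclear YAP than last month would support this. Match the original confluence, passage, calcium and time since feeding, as fresh serum or growth factors can activate YAP.

2. The ligase, polymerase or ATP-containing ligation buffer has deteriorated. Ordinary staining wouldn't reveal this. Use fresh reagents, aliquot the buffers and keep enzymes in a freezer block. Replace the PLA probes if they've been frozen.

3. The handling has drifted. Drain wash buffer thoroughly before adding enzymes without letting wells dry, incubate at 37 °C in a humid chamber, and use room-temperature washes. Match the earlier fixation and spot-counting threshold too.

To separate these in one run, test sparse and fully confluent wells alongside a PLA pair known to work, or two YAP antibodies from different species. A weak positive control points to reagents or handling, so borrow a working kit. If confluent wells recover, it was density. If only the control works, blot for pSer127 and total YAP, and thaw earlier-passage cells if phosphorylation is low.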